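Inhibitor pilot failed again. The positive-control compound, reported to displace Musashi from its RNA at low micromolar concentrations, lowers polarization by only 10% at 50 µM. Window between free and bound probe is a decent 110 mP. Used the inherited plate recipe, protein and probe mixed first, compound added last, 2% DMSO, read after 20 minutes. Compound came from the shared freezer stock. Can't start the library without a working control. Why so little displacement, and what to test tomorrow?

The likeliest cause is too much protein in the inherited recipe. Recipes tuned for a big window often saturate the probe, so even a real competitor barely moves the signal. A bad compound stock comes a close second, and one plate can test both.

Start tomorrow by titrating Musashi against about 2 to 5 nM probe, in assay buffer with 2% DMSO and 0.01% Tween 20. Choose the protein concentration giving 50 to 70% bound, roughly one to two times Kd. At both that concentration and the inherited one, run dilution series of unlabelled target RNA, the shared compound and freshly dissolved compound, taking the compounds up to 100 µM. Read at 20, 60 and 120 minutes.

- If displacement improves with less protein, the recipe was the problem. Accept the smaller window, since 60 to 80 mP is usually workable.
- If only fresh compound works, the shared stock has degraded, precipitated or been mislabelled. Make your own single-use aliquots.
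- If displacement grows with time, the preformed complex hadn't equilibrated. Incubate protein with compound for 30 minutes before adding probe, and read once the signal is stable.
- If unlabelled RNA works but neither compound does, the assay is sound and the published potency may not carry over. Compare the paper's construct, probe and buffer with yours.
- If even unlabelled RNA fails, suspect binding through the dye or aggregated protein, and try another label or prep.

Include wells with compound and probe but no protein, and check total intensity as well as polarization, because fluorescence or precipitate can mask displacement. If you have no fresh powder, order it and run the rest anyway.

The library needn't wait for this particular compound. Unlabelled RNA at a fully displacing concentration is a valid positive control. Run half a plate of that against half a plate of vehicle, with DMSO matched, and start screening once Z′ is reproducibly above 0.5.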